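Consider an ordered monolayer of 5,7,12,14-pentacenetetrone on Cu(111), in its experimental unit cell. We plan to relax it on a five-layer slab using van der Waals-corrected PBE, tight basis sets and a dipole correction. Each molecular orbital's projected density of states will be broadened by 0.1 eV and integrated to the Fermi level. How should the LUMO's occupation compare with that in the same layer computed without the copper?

Let's begin without the copper. Pentacenetetrone is a closed-shell molecule, and its layer has a gap far wider than 0.1 eV, so the LUMO is empty.

Now we add the metal. The molecule is a double quinone with a low-lying π* level, and its carbonyl oxygens can bend down and bond to copper. Electron donation lengthens the C=O bonds and makes the quinoid rings more aromatic, which stabilises the former LUMO further. Pauli pushback also lowers the effective work function. Together these effects should pull most of that orbital below the Fermi level.

Could PBE be creating the transfer? It places acceptor levels too low and can exaggerate their filling, but here the oxygen bonding and structural relaxation give a strong chemical driving force. We would need a large upward shift to empty the level, so the error should affect the amount rather than the direction.

Could our integration manufacture occupation? A 0.1 eV broadening matters for weight close to the Fermi level, and projection onto a hybridised orbital is somewhat ambiguous. These might move the answer by a few tenths of an electron, well short of the expected change.

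We should therefore find the LUMO going from essentially zero occupation in the free layer to substantially, probably almost fully, occupied on Cu(111), with roughly 1.5 to 2 electrons as an estimate. The nearby LUMO+1 may take some charge too. The net molecular charge will be smaller than this filling suggests, because deeper orbitals, especially the oxygen lone pairs, donate electrons to the copper.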